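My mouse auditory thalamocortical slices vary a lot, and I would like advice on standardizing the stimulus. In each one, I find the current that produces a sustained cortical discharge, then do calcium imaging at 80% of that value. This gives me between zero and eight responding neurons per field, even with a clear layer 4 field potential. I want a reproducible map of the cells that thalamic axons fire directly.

Your rule ties the stimulus to how easily the cortex bursts. These bursts, or UP states, can begin below the current needed for short-latency spikes, so 80% of their threshold may leave most direct targets silent. Standardize on a test in two solutions instead.

First, increase the current until four pulses at 40 Hz evoke UP states trial after trial in normal ACSF. This often takes 50–100 μA. Next, apply phosphate-free, sulfate-free ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂. Accept the current only if UP states stop and the early field potential keeps its size. Should bursting continue, step down and repeat both halves.

Build each map from at least nine burst-free trials in the second solution, then confirm recovery on washout. Verify short, consistent spike latencies by patching a subset, and note that the elevated divalents may silence some targets.

The evidence on which threshold comes first is modest, so compare them across a range of currents. Normal ACSF may suffice wherever reliable, pulse-locked spikes appear well before bursts.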